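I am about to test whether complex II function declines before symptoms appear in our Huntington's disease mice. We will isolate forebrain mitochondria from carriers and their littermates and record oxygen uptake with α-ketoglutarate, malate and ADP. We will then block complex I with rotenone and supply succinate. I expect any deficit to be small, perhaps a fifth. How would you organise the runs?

Change your opening substrates to 10 mM glutamate and 2 mM malate, then continue with ADP, rotenone and succinate, and compare the absolute plateaus.

Your present opening depresses succinate respiration in mouse brain mitochondria by about 40% or more relative to that mixture, possibly through oxaloacetate inhibition of complex II or competition for succinate uptake. Rotenone does not protect you from this. A deficit of the size you anticipate can disappear, leaving carriers looking healthy. Reserve α-ketoglutarate for a run of its own, and test your hypothesis on the glutamate runs.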